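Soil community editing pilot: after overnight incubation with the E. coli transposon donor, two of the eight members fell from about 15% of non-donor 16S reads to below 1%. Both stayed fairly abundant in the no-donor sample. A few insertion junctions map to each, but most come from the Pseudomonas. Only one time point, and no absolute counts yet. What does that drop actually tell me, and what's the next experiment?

It shows that those two lost ground relative to the other members when donor was present. They could have died, been inhibited or simply been outgrown, perhaps by the Pseudomonas. The junctions suggest delivery, but don't establish survival or editing efficiency.

Repeat in triplicate with no donor, the full donor and a transfer-deficient donor, sampling at 0, 4 and 24 hours. Get absolute abundances by strain-specific qPCR or a 16S spike-in, and mate each affected member alone for viable counts, since dead cells still contribute DNA.

Steady numbers mean they were outgrown. Losses with both donors suggest competition or antagonism, while losses only with the full donor implicate its cargo or killing by repeated mating (lethal zygosis). If they're dying, try tenfold less donor and a shorter mating. For RP4 donors, expressing the entry-exclusion gene trbK from the transposon can limit repeat mating. It may not protect every species, so compare viable counts with and without it.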